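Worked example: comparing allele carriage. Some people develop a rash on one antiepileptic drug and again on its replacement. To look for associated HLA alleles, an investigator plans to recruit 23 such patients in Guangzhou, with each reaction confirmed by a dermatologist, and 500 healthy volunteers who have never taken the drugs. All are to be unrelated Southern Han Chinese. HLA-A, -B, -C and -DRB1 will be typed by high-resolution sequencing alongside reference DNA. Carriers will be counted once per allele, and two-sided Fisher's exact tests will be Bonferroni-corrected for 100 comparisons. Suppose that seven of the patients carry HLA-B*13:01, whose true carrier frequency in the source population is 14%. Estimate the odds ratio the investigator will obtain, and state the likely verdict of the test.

Seven of 23 patients is a carrier frequency of 30.4%, while about 70 of the 500 volunteers should be carriers. The expected odds ratio is therefore (7/16)/(70/430), or 2.7.

Sampling error among the controls could shift this figure. Its standard error is about 1.6 percentage points, so the observed frequency will usually fall between 11% and 17%, giving odds ratios between roughly 3.5 and 2.1. Reaching the Bonferroni threshold of 0.0005 would require a control frequency of roughly 6% or less, about five standard errors below the truth. Control sampling therefore cannot plausibly change the verdict, and most of the uncertainty comes from having only 23 patients.

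The unexposed volunteers could also include people who would react if treated. Reacting to two successive drugs is uncommon, however, so these few would barely dilute the comparison.

The investigator should obtain an odds ratio near 2.7, with a rough 95% confidence interval of 1 to 7. The two-sided Fisher P value will be roughly 0.06, which becomes 1 after correction for 100 comparisons. The association will be declared not significant, although a real, moderate effect remains compatible with the data.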